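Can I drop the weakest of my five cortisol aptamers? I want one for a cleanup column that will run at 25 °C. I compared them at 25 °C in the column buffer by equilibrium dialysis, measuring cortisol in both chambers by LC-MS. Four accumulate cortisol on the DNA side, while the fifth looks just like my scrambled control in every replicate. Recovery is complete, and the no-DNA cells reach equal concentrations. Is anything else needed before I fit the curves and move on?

You can drop it and fit the rest.

A flat result deserves suspicion when the instrument reports a change in aptamer shape, as a gel-gated transistor does. Those devices can detect even neutral cortisol, evidently through capacitance, but their signal can disappear or change sign with temperature while the ligand remains bound. The likely cause is a change in how the DNA refolds, so candidates for such sensors need comparing at several controlled temperatures.

You measured cortisol itself on both sides of a membrane. Bound cortisol accumulates whether or not the DNA changes shape, so there is no silent window to search for. You also worked at the column's temperature and in its buffer.

Take the DNA-free chamber as the free concentration c, and subtract it from the total in the DNA chamber to get the bound concentration B. Correct for the scrambled control, fit B = Bmax·c/(KD + c), and rank the four binders by affinity and capacity. Then confirm that your favorite still captures cortisol once it is attached to the resin.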